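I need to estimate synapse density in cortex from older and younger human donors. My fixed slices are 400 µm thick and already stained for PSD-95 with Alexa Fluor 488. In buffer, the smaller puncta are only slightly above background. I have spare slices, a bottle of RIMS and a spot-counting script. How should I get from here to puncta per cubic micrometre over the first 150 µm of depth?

Settle the mounting medium first, because it determines which puncta your script can detect. RIMS is roughly 80-88% iohexol, which dims xanthene dyes such as Alexa Fluor 488 in a concentration-dependent way. Marginal puncta can fall below threshold, and a group with weaker staining would then appear to have fewer synapses.

1. Prepare OPTIClear, which replaces much of the iohexol with other index-raising solutes. Dissolve 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol in a little water. Titrate to pH 7-8 with hydrochloric acid and make up to 10 mL.
2. Image identifiable fields of your spare slices in buffer.
3. Equilibrate some in OPTIClear and others in RIMS. For OPTIClear, gently agitate washed slices at 37 °C in at least three tissue volumes. Six hours is usually enough.
4. Reimage the same puncta with unchanged settings. Calculate retention = (signal − background in medium) / (signal − background in buffer). Stay near the surface, where better transparency is least likely to hide a loss.
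5. Compare signal with background at 150 µm, and repeat after the longest wait your samples will face. Select the brightest medium that reaches that depth.
6. Give every donor's tissue that medium and the same immersion time. Mount in the incubation solution and image promptly.
7. Apply one detection rule throughout and divide counts by the volume analysed. Check for falling density with depth, then compare ages using donors as the replicates.
8. Store the slices in PBS, since prolonged immersion costs signal.

Do not skip the spare slices. OPTIClear's benefit for sparse puncta is an extrapolation, and it still leaves this dye dimmer than in buffer, so report your values as densities of detectable puncta. For future staining, consider Alexa Fluor 647, which is not a xanthene and avoids much of the tissue's autofluorescence.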